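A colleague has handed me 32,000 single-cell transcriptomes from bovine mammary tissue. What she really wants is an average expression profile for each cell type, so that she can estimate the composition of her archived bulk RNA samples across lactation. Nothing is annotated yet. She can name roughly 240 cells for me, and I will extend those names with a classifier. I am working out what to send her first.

Any cells I misclassify will contaminate the averages, and every bulk estimate will inherit that error. So the choice of training cells deserves my attention first.

I considered sparing her the strangest profiles by sampling around the 75th uncertainty percentile. But that does not buy a reduced share of the benefit. Once doublets are filtered, it tends to fall behind plain random picking, whereas the most uncertain cells tend to come out ahead.

So doublet removal gets its own pass. Next I will cycle through the expected types, taking the strongest remaining marker match until she has labeled 20. A random forest on 20 principal components will supply probabilities, from which I get entropy as −Σ p log₂ p. She labels the highest ten, vetoing individual artifacts, and I refit, for 22 rounds.

I cannot assume how much this helps in cattle. If I find an annotated reference, I will compare held-out balanced accuracy against equal-budget random picks over ten splits. After checking that no expected type is missing, I can average the profiles.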